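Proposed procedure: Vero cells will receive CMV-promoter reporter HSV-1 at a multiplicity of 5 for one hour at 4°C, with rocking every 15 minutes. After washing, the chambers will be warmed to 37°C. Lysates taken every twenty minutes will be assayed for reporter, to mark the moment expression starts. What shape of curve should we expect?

Comments: Uneven coverage by the inoculum is a common concern, but regular rocking takes care of it.

More consequential is that the procedure lines up an early step in order to date a later one. Any cell-to-cell variation in between smears the later event across time.

Here cells leave the cold together but start expressing over more than three hours. Expect a long, rounded upturn, easily mistaken for sluggish activation within each cell. Better-timed entry would leave most of the smear, which probably stems largely from events after genomes reach the nucleus. Incubating at 39°C sharpens onset most, and a higher dose shortens the early tail even when almost no cells remain uninfected. Some spread will persist after these changes.

1. Increase the multiplicity to about 20, keeping the binding step.
2. Wash once with cold PBS.
3. Add one volume of ice-cold medium, followed immediately by four volumes at 42°C, and start the clock.
4. Keep infected and mock chambers at 39°C until lysis, without letting them cool during sampling.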